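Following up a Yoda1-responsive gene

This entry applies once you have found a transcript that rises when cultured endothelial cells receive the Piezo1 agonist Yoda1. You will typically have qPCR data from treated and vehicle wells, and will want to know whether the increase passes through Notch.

Most people add 10 µM DAPT and credit Notch with whatever disappears. However, DAPT can also cut calcium entry by nearly a third, making modest losses ambiguous.

1. Measure Yoda1-evoked calcium with and without DAPT, matching your doses and timing, because that estimate rests on limited evidence.
2. Calculate 1 − (inhibitor area / vehicle area) from baseline- and control-subtracted traces to see how much the stimulus weakened.
3. Repeat both assays with 5 µM GI254023X, an ADAM10 inhibitor that can block Notch1 cleavage while sparing entry. Reduced induction with intact calcium supports pathway dependence.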